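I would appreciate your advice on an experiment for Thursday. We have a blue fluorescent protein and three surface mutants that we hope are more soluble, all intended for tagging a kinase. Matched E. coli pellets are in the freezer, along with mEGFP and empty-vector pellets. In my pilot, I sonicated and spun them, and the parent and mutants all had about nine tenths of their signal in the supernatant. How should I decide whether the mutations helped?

Swap sonication for mild detergent extraction. Your parent could be aggregated yet fluorescent, with sonication spreading it through the supernatant and masking any improvement.

Give each pellet 4 mL of B-PER per wet gram, rock for 15 minutes at room temperature, and centrifuge for 10 minutes above 20,000 × g. Read both fractions at equal volume, subtract background, and compare the share of fluorescence extracted, provided mEGFP extracts well.

The evidence is anecdotal and differs among labs, so sonicate half of each sample for comparison. Suspect aggregation wherever only sonication extracts a candidate well.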